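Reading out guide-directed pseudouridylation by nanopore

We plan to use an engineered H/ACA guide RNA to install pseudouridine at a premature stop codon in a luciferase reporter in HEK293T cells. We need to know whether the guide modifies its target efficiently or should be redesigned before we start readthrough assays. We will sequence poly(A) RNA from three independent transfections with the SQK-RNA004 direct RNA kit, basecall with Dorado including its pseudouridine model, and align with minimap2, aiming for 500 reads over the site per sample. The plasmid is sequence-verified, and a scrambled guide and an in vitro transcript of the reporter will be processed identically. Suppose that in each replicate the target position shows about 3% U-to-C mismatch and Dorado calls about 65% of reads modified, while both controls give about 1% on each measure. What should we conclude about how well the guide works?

The 3% and the 65% measure different things, so they need not agree. A U-to-C mismatch appears only when pseudouridine disturbs the current enough for the basecaller to choose the wrong letter. How often that happens depends on the surrounding sequence, the chemistry and the model version. A basecaller that correctly reads pseudouridine as U will give few mismatches even at a heavily modified site. Dorado's modification model examines the signal itself, so it can flag reads whose letters are all correct.

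The obvious worry is that this sequence fools the modification model, but your in vitro transcript has the same sequence and gives only 1%. Endogenous modification, or a general effect of expressing a guide, should also appear with the scrambled control, and it does not. A sequence variant is ruled out by the verified plasmid and the clean controls. Sampling noise at 500 reads is only a few percentage points, and three independent transfections agree. A change at a neighbouring base could in principle disturb the signal, but a guide-dependent call at exactly the uridine you targeted is much more simply explained by the intended pseudouridine.

What remains less certain is the exact fraction. Your controls establish the false positive rate, but not how well the model detects pseudouridine in this context, and the number will shift somewhat with the calling threshold. With so few false positives, missed calls would tend to make 65% an underestimate. On the other hand, if the reporter is subject to nonsense-mediated decay, readthrough could preferentially preserve modified molecules. The figure therefore describes the surviving mRNA pool, which is also the pool available for translation in your assay.

I would conclude with good confidence that the guide works efficiently, probably modifying more than half of the reporter mRNA present, and that the low mismatch rate is no reason to redesign it. Report the 65% as a model-based estimate and go ahead with the readthrough assays.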